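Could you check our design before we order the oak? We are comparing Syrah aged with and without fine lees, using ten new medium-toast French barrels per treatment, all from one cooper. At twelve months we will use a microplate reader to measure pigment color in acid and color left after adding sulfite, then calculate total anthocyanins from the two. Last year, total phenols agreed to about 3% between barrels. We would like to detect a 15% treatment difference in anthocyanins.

With ten barrels each, you could easily miss a real effect and conclude that lees do nothing. Once about half the pigment has polymerized, your calculation leaves a small remainder that magnifies changes in either reading, whether you use plates or cuvettes. Its between-barrel coefficient of variation (CV) can reach 30–50%, about ten times that of your phenols, even with one cooper.

For 80% power at 5% significance, each treatment needs n = 2 × (2.8 × CV/d)² barrels, where d is the percent difference. A provisional CV of 37% and d = 15 give about 96. Extra wells cannot substitute, because they reduce only assay noise.

Before ordering more oak or giving up on anthocyanins, sample individual barrels of similar year-old Syrah. Run your assay alongside liquid chromatography (HPLC) or the pH-differential assay. These can give CVs of 3–10% in other wines, although the evidence is thin and the gap unexplained. Put your measured CV into the formula. If it is 10% or less, your ten barrels per treatment should suffice with that assay.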